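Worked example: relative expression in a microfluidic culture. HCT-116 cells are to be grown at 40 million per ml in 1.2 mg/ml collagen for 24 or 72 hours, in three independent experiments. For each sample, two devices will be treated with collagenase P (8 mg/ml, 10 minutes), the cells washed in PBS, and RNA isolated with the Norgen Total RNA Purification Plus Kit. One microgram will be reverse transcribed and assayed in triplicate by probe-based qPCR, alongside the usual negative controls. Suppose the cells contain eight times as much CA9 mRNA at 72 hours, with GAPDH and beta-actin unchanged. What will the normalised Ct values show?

The CA9 message starts inside cells embedded in collagen, and the first opportunity to lose it is at harvest. Opening the devices reoxygenates the cells, and HIF-1α disappears within minutes. Existing CA9 mRNA, however, persists for hours, whereas erasing even one cycle of the difference would require half of it to vanish selectively from the 72-hour sample. A ten-minute digestion and a wash are too brief for that.

Some cells may remain in the gel or be lost on washing. This lowers CA9 and reference RNA together, unless the hypoxic cells are preferentially left behind. Collagenase at 8 mg/ml should readily disperse such a small, dilute gel, making strong selection unlikely. Each microlitre initially holds 40,000 cells, or roughly 0.4 µg of RNA, so a few microlitres of gel can supply the required input.

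Collagenase and collagen fragments could in principle follow the cells and inhibit the later enzymes. Most leave with the supernatant and PBS wash. The chaotropic lysis buffer denatures what remains, along with RNases, and the column washes remove nearly all residual protein, while the kit also removes genomic DNA. To distort the answer, any surviving trace would have to affect CA9 differently from both references, and do so differently at the two times. That is implausible after this purification.

Reverse transcription of one microgram then converts a fraction of each message into cDNA. The fraction can differ between genes, but it should be similar at both times and so cancels in the comparison.

With amplification near 100% efficiency, the normalised CA9 value (CA9 Ct minus reference Ct) will be about three cycles lower at 72 hours than at 24 hours, against either GAPDH or beta-actin. The reference Ct values will stay approximately constant, giving a ΔΔCt of about −3 and the expected eightfold increase.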